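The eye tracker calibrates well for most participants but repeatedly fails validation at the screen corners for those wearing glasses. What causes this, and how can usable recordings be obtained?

The likeliest cause is infrared glare from the lenses, which hides the pupil or is mistaken for the corneal reflection as the eye rotates. Watch the camera image while the participant looks at each corner to distinguish these possibilities:

1. If a bright patch approaches the pupil, shift the reflection by raising the arms of the glasses slightly or changing the camera or illuminator angle. Clean the lenses and block sunlight.
2. If the frame covers the pupil, slide the glasses up the nose or adjust the chinrest until the camera looks through the lens.
3. If the pupil or corneal reflection flickers, refocus and reset the thresholds, or track the better eye.
4. If tracking is stable but consistently displaced, suspect distortion from strong or progressive lenses. Use a 13-point calibration, and substitute single-vision glasses for progressives.

Recalibrate after every adjustment, aiming for a mean error below 0.5 degrees and a maximum below 1 degree.

If the corners still fail, shrink the calibration area to the central 70 to 80% of the screen, provided it covers all stimuli. Accuracy outside that region is then irrelevant. Asking participants at booking to wear soft contact lenses if they have them, and to skip mascara, prevents many failures.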